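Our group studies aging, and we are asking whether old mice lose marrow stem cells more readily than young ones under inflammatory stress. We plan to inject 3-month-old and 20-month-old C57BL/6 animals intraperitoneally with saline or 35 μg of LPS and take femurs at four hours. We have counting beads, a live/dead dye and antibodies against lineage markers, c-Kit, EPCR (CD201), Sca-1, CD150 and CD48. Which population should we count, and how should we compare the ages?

Make your endpoint the number of live Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ single cells per femur. Scale gated events by beads added over beads acquired, and divide by the proportion of marrow stained. Calculate an LPS-to-saline ratio within each age, then compare those ratios.

Resist using EPCR to get around Sca-1 induction. At four hours, LPS has already turned EPCR well down on stem cells, while the conventional count is expected to be unchanged. An EPCR gate would score dimmer cells as missing. If the two ages downregulated it to different degrees, you would mistake that for a difference in vulnerability.

Instead, treat EPCR as a second endpoint. Using a fluorescence-minus-one boundary, report brightness, percentage positive and both subset counts for each age.

The evidence for steady counts is slim, and you should not assume it covers old animals. Start with a short time course in them. If Sca-1 or c-Kit shifts along with the total, repeat the count without Sca-1 to check whether progenitors are entering the gate.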